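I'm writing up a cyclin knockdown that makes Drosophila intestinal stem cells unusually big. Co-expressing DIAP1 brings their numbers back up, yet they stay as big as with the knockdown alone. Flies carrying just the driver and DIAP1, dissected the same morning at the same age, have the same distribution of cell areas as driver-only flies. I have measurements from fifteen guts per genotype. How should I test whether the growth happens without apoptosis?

Most people would start by comparing median cell area per gut, and that is right here. It misleads when DIAP1 alone enlarges stem cells and so supplies the apparently persistent growth, but your DIAP1-only flies match the driver controls.

Run Mann–Whitney tests on those medians, setting knockdown plus DIAP1 against DIAP1 alone and then against knockdown alone. A clear excess in the first comparison, with little difference in the second, supports your reading that apoptosis is unlikely to drive the enlargement. Non-apoptotic death remains untested.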